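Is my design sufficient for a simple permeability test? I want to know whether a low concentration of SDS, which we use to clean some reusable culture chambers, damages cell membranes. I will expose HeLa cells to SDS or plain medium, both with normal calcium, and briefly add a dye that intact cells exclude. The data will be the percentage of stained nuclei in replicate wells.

Yes, it is. The case that calls for more is budding yeast under mild SDS. There, few cells admit dye in a short assay even though most later develop chitin spots, so uptake is compared with and without the calcium chelator EGTA. You are using HeLa cells, in which dye uptake reveals SDS damage without chelation.

Seed the wells at the same density, and keep the dye concentration, incubation time and washes identical between groups. Photograph them at one exposure setting and apply one threshold for a stained nucleus. Take a transmitted-light picture of each field as well, so that unstained cells enter the total.

For each well, divide stained cells by total cells, then compare the SDS wells with those given plain medium. A reproducible rise shows that the detergent has made membranes permeable. Describe the figure as the percentage of cells taking up dye at that concentration and exposure time.

Run the experiment as you have designed it, in your normal medium and without EGTA.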